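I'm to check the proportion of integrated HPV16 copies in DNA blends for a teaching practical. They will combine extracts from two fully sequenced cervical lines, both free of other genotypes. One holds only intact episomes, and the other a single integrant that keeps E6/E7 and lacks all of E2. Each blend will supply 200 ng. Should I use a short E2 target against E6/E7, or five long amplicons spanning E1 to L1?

Cross-reaction with other HPV types is the obvious worry, but neither extract contains any.

What gives me pause is letting one small site speak for a whole genome. That fails when the thing sought takes several forms and some escape the detector. In patient samples, breaks outside the E2 amplicon leave the ratio normal, and integrants pass as episomes.

My blends, though, contain just one integrated form, and it has no E2. Every episome supplies both targets, and every integrant supplies only the reference, so longer amplicons have nothing further to find. I'll run the short assay with a standard curve for each target, and report the integrated fraction as one minus the ratio of E2 to E6/E7.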